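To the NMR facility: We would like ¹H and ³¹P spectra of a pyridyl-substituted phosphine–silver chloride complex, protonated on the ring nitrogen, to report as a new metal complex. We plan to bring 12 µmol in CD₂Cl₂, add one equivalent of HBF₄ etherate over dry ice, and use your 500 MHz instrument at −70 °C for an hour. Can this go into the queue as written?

Please allow for a second tube and a longer slot. You are adding acid to a complex whose metal is easily exchanged and has an insoluble form available. In such mixtures, a counterion picked for its inertness may do nothing to stop the metal settling out while the ligand keeps the proton.

Your tetrafluoroborate could let AgCl go, leaving you to characterise protonated ligand as a silver complex. This is only a suspicion. Triflic acid strips silver from a bulky dimethylaminophenyl phosphine even when cold, but HBF₄ is untested there, and your nitrogen base is different.

For that aniline-type ligand, the acid that works is HCl, apparently because chloride joins the silver to make a soluble zwitterion containing P–AgCl₂⁻. Prepare a matching 12 µmol tube with 3 µL of 4 M HCl in dioxane, added cold, and we will compare both with untreated complex at −70 °C. Success should show as an N–H signal together with Ag–P splitting that persists under proton decoupling. A sharp singlet with precipitate would point to silver loss. If the signal is merely broad, we will try −60 and −50 °C, where the related compound's coupling emerges. That compound decomposes when warmer, so we will stop there and recheck at −70 °C to see whether yours has survived.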